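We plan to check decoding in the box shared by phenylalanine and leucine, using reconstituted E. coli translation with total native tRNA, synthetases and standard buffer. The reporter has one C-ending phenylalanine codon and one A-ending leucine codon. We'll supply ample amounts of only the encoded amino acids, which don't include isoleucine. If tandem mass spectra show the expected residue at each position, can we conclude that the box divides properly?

Isoleucine's identical mass would be most people's concern, but you aren't supplying any.

You do have similar candidates vying for each assignment, which goes wrong when an incorrect one has an edge, as when a falsely predicted peptide outscores the real one for its own spectrum. In artificial codon splitting, native tRNAs have such an edge over transcripts and can invade their A-ending codons even on hyperaccurate ribosomes. Hence the preference there for all-transcript sets.

Your readers, however, are all native, in their natural proportions, and keeping the division that they maintain accurately in living cells. None has been weakened by replacement with a transcript. Keep the native pool and read the spectra at face value: the box would be dividing properly, to within your detection limit.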